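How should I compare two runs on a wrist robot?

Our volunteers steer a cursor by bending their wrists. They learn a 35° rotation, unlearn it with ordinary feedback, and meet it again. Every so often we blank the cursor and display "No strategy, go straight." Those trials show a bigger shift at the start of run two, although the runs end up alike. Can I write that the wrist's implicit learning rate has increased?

Not yet. An early advantage that vanishes as performance converges is just what leaked aiming would produce. Volunteers retrieve their old solution almost immediately in run two, and any failure to obey your message carries part of it into the measurement. Implicit learning could even have shrunk.

I would repeat the task without any switching:

1. Clamp the cursor to a path 15° off target for 80–100 four-target cycles per run. Explain that its direction is independent of the wrist, and that they should ignore it and move straight to the target.
2. Close each run with ten no-feedback cycles, keeping the preceding pauses equal.
3. Between runs, reverse the clamp until median direction stays within 5° of the target for six cycles. Then give at least thirty ordinary cycles, checking for rebound after one-minute breaks.
4. Give a control group matched ordinary practice before their first clamp. Washout feedback alone can take a few degrees off later adaptation.

Test in both directions. Leakage is inferred from disagreement between methods, and tasks differ, so this comparison is also your check on whether it affects your robot.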